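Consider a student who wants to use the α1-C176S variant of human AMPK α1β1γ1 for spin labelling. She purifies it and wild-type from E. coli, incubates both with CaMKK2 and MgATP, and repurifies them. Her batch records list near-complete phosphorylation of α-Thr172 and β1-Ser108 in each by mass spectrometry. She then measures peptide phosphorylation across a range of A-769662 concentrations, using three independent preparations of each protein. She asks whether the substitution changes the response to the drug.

You may remember that this mutant can make such a comparison unfair. When the complexes come from bacteria and never meet an upstream kinase, wild-type has already phosphorylated a good half of its own Ser108, while C176S has no detectable phosphate there. Because that phosphate stabilises the drug pocket, the mutant can look unresponsive despite being functional.

Now look at her records. Both proteins received CaMKK2, and both sites are essentially filled in each. The difference that would confuse us is absent, so she can analyse her curves in the ordinary way.

First, she confirms that product formation was linear with time and that enzyme, ATP, peptide and solvent concentrations were the same for both proteins.

Second, she subtracts the no-enzyme background and divides each rate by the amount of enzyme. She keeps these specific activities, since a ratio alone could hide a change in basal rate.

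Third, she divides each activity by the vehicle-only activity of the same preparation. This gives fold activation.

Fourth, she fits each preparation separately. For a simple saturating response, fold activation equals 1 + (F − 1) × c / (EC50 + c), where c is the drug concentration, F is the maximal fold activation and EC50 is the concentration giving half the maximal increase. She checks that the data reach a plateau and that the residuals show no trend.

Fifth, she compares F and log EC50 between the proteins, calculating confidence intervals for the differences with the independent preparations as her replicates.

If those intervals fall within what her experiment can tolerate, she goes ahead with spin labelling. If there is a reproducible difference, she reports it as an effect of the substitution on the phosphorylated enzyme. In either case, the measurements she already has are the right ones for her question.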